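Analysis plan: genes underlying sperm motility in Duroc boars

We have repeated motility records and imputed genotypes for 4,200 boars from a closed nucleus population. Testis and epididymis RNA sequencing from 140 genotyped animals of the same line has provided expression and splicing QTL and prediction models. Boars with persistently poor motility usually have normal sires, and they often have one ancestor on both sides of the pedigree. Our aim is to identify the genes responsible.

Poor sons of normal, related parents suggest recessive inheritance. Additive coding retains only about 2q/(1+q) of a fully recessive allele's chi-square signal, a third at frequency q = 0.2.

We will therefore fit a mixed model with genomic relationships under codings 0/1/2, 1/0/0 and 0/0/1, requiring minor allele and tested homozygote frequencies above 0.5%. For each variant, we will retain the recessive result with the smaller P value, reversing the sign for 1/0/0.

Where recessive peaks are stronger, these unthresholded statistics will enter both S-PrediXcan and coloc.abf. The dosage-based prediction models will stay unchanged, because an allele can shift splicing with each copy yet reduce motility only in homozygotes. Loci that fit additively will keep additive statistics.

Candidates must pass Bonferroni correction, applied separately to genes and intron clusters, and reach PP.H4 above 0.8 at a peak with P < 5×10⁻⁸. We will condition on the best colocalized variant to confirm that the peak disappears, and plot both phenotypes by genotype. Gene P values are approximate and their calibration is untested, so we will check for inflation away from peaks.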